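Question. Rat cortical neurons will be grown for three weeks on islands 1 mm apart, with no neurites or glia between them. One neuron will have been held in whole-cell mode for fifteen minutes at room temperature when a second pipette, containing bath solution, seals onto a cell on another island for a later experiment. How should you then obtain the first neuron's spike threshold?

Model answer. Potassium escaping from the incoming pipette is no concern, because it contains only bath solution.

The plan does apply force to living cells just before a measurement, which can make a provoked state look like the resting one. In a continuous culture, sealing starts a calcium wave that leaves responding neighbours more excitable, and calls for a 10-minute pause. However, the wave needs a cellular route, apparently gap junctions, and physically disconnected networks do not respond. Nothing joins these islands, and the first neuron has already had time to recover from its own seal.

Measure as soon as convenient. Check bridge balance, apply increasing current steps, and read the voltage at the first spike's onset, using a consistent rate-of-rise criterion.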